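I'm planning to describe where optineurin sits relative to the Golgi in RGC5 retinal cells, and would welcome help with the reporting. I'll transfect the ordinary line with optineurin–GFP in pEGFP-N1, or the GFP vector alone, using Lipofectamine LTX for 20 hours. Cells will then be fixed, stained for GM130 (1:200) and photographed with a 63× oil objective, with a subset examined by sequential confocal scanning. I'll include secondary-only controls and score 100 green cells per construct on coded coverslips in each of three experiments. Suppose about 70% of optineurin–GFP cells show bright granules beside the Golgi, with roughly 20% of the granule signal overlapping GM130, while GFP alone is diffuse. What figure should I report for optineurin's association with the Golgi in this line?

Neither figure can be reported for the line's own optineurin. You can write that about 70% of cells transiently overexpressing optineurin–GFP had granules beside the Golgi, with roughly 20% of granule signal overlapping GM130.

The CMV promoter in pEGFP-N1 typically drives expression far above native levels, and optineurin self-associates, so excess protein readily gathers into bright perinuclear foci. Native optineurin is largely dispersed through the cytoplasm. Diffuse GFP and coded scoring cannot exclude this effect, and both percentages will probably depend on expression level.

For a native figure, stain untransfected cells with a knockdown-validated optineurin antibody and measure its overlap with GM130 in confocal sections.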